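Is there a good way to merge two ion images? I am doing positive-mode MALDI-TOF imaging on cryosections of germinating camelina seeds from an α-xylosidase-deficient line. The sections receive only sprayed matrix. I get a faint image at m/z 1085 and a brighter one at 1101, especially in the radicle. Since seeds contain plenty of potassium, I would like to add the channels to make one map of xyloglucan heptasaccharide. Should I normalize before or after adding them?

What stands out is that you are imaging free sugars in germinating seeds without α-xylosidase. In Arabidopsis, that pool can be heavily oxidized, and camelina is worth checking. Your 1101 channel accepts both the potassium adduct at 1101.312 and the oxidized sodium adduct at 1101.333. Abundant potassium does not exclude the latter, so merging could blend maps of different molecules.

Dissect radicles from matching seeds and extract them in 70% ethanol without glycanase, running an unmodified standard in parallel as a handling control. Dry the cleared extract, dissolve it in water, and analyze it by accurate-mass LC-MS/MS in negative mode. Sugar that merely carried potassium turns up at 1061.341, whereas oxidized sugar keeps its extra 15.995 Da and gives 1077.336. Select that ion and look for 941. This 136 Da loss, replacing the ordinary 120 Da loss, locates the oxygen at the reducing end.

If you find only unmodified sugar, merging is reasonable. Otherwise, normalize and display the images separately, and caption 1101 as potentially containing both species. An extract cannot tell you their proportions in each pixel.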